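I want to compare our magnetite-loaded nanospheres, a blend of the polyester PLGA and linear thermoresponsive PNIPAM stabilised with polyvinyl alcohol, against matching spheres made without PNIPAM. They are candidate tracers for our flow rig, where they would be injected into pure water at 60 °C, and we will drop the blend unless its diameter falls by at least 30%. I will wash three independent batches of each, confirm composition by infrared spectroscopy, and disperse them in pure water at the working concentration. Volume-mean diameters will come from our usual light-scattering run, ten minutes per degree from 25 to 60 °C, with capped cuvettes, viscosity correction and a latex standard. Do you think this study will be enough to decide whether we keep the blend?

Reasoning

A 30% fall in diameter leaves 0.7 cubed, or about 34%, of the starting volume, so your spheres must lose two thirds of their bulk. That is demanding for a blend containing PLGA, and a modest distortion could tip the decision. Water's viscosity nearly halves between 25 and 60 °C, but your correction and latex standard cover that, while the caps limit evaporation. Magnetite can absorb the laser light, but heating should be small in a dilute suspension and similar in your controls.

The thermal history is harder to dismiss. Thirty-five degrees at ten minutes each takes almost six hours, whereas spheres injected into the rig will reach 60 °C as fast as they mix. PNIPAM collapses near 32 °C, and wet PLGA typically softens at around 30 to 45 °C. Your ramp therefore allows over an hour with PNIPAM still soluble, then several hours with it collapsed in an increasingly mobile matrix. Since the chains are linear, no crosslinks hold them in place, and they have time to migrate or separate from the PLGA. On injection, collapse and softening happen together, which could produce a different structure and size at the same final temperature.

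Those hours also give warm, sticky spheres time to aggregate. Polyvinyl alcohol offers some protection, but a few clusters can raise a volume mean enough to hide real shrinkage. Conversely, slow water loss and early PLGA hydrolysis could produce shrinkage that a freshly injected tracer never shows. The PNIPAM-free spheres cannot correct for changes that depend on PNIPAM, and three batches would simply repeat the bias.

I would not let this run alone decide. I am fairly sure the heating mismatch is a real risk, though I cannot predict its direction. Instead, size fresh aliquots of both formulations at 25 °C, inject them into water already at 60 °C to reach the working concentration, and follow diameter over the rig's residence time. Apply your 30% rule to that result.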